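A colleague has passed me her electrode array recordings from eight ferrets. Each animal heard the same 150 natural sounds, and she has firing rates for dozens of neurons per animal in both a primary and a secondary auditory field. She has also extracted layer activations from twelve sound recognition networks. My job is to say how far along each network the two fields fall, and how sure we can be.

A layer can contain everything these neurons encode plus much that they don't. Regression can ignore the surplus by reweighting units, but representational similarity analysis (RSA) cannot. Resampling ferrets under one metric would hide that difference and make me too confident.

I need two assignments, then. First I'll find each neuron's best layer by cross-validated ridge regression and take the field's median. Then I'll compute one minus the Pearson correlation between population patterns for every sound pair, and pick the layer whose dissimilarities have the highest Spearman correlation with the field's. Both become depths, (index − 1)/(layers − 1), averaged over animals.

The key check is to correlate depths between metrics across network-field pairs, and set that beside each metric's correlation between two groups of four ferrets. Poor replication means noise. Good replication with much poorer cross-metric agreement means the metric is shaping the answer.

The evidence for this gap comes from fMRI, so I must measure its size in spikes. I'll tell her only what holds both ways, even if that is merely which field lies deeper.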